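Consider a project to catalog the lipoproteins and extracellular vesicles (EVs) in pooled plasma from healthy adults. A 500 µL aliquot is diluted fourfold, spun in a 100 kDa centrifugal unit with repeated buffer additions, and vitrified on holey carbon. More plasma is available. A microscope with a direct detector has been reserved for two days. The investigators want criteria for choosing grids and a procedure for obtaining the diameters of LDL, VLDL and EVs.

This preparation can reveal VLDL, but it cannot be relied on for LDL. The washed retentate still contains immunoglobulins, fibrinogen and albumin, all superimposed in the image. The number of molecules overlapping a particle is roughly number concentration × particle footprint × ice thickness. For undiluted plasma in 100 nm ice, that is about fourteen albumins per LDL. Enough protein survives filtration to obscure LDL, so simply measuring everything visible shifts the distribution upward.

1. Assign a preparation to each target. Keep the retentate for detecting VLDL. For clearer VLDL and EVs, use a 35 nm size exclusion column, which eliminates the background but depletes LDL and HDL. For LDL diameters, pilot density ultracentrifugation or use NMR.

2. Take pilot images that resolve bilayers. Aligned movies with 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å² are workable.

3. Pass retentate grids when thin vitreous ice shows VLDL as filled spheres of roughly 30–80 nm without a bilayer. Granularity is expected. Designate 18–25 nm candidates as putative LDL. EVs of around 50 nm turn up only occasionally, so require neither them nor distinct LDL. Derive frequency thresholds and image numbers from the pilot counts.

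4. Automate detection only for visible classes. Train EV segmentation on bilayers, with liposomes supplying examples, because whole-particle models miss underrepresented large vesicles. Obtain diameters with a Hough circle transform, which tolerates broken rings and rejects carbon edges.

5. Validate against hand-annotated images of each preparation, since precision on clean samples may not carry over. Assess masking by imaging purified LDL in buffer alongside the same amount spiked into retentate.

Counts should not be reported as plasma concentrations, because particles can stick to carbon. Vesicles above 200 nm may also flatten. The masking evidence is qualitative and limited to pooled healthy plasma under one imaging setup, so the missed fraction is unknown. Greater dilution, thinner ice or higher magnification might help, but each needs testing.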